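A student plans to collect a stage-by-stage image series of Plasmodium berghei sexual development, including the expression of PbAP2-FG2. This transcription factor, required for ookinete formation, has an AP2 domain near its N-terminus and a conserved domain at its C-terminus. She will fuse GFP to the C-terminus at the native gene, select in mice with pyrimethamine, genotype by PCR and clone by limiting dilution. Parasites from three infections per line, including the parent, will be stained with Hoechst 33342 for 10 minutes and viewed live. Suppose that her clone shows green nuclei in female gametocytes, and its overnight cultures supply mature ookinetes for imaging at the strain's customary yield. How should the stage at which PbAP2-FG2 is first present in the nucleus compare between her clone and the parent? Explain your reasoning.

Let's start with what sets the timing. The fusion is made at the native gene, so it keeps the promoter that determines when transcription begins, along with the protein's own DNA-binding and nuclear import sequences. Ten minutes in Hoechst is too short to change the stage at which it appears.

Now suppose we ended up with the wrong stage despite correct genotyping. PCR cannot see protein function, and GFP sits next to a conserved C-terminal domain, so it could obstruct a partner or alter stability. But we have a functional test. These parasites are haploid and the line is cloned, so the fusion is their only source of a factor required for ookinete formation, with no wild-type parasites to supply the ookinetes instead. If it were seriously impaired or reached the nucleus substantially late, the yield should fall, and it is normal. A subtle change could survive that test, including one from a replacement 3′ UTR, but it would more plausibly alter the protein's abundance or persistence than move its onset to another stage. Green nuclei in females also fit normal regulation.

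The other step the controls cannot see is the gap between the protein arriving and becoming visible. GFP must mature and accumulate, which takes roughly tens of minutes to an hour or two, against about a day for gametocyte development. That could blur the earliest time point, but it is unlikely to displace a whole stage, and it affects detection only. The parent has no GFP, so it supplies background fluorescence and morphology, and its timing is inferred.

We should therefore expect PbAP2-FG2 to be first present in the nucleus at the same stage in the clone and the parent, which on these observations is during female gametocyte development, before fertilisation. Her clone is a reasonable reporter for the series.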